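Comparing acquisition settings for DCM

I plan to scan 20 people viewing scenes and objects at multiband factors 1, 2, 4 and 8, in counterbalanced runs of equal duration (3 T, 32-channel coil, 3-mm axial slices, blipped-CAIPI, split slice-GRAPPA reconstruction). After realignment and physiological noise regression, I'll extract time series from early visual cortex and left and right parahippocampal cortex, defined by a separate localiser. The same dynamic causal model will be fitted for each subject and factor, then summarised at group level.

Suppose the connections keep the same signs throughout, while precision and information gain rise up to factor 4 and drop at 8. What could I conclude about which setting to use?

Let's follow a proton in visual cortex. As acceleration shortens the repetition time, it is excited more often and recovers less, while its signal must be separated from more slices. We gain samples but lose signal per image, so a downturn at eight makes sense.

Could its signal land in parahippocampal cortex and mimic a connection? Blipped-CAIPI shifts aliases along the phase-encoding direction, normally front to back, whereas our regions are also separated left to right. Direct overlap should be limited, and split slice-GRAPPA suppresses leakage to roughly a few percent or less. That is unlikely to create the advantage at four.

The blood around our proton changes over seconds, so could correlated samples inflate precision? Somewhat, if the noise model misses that correlation, which we can see in the residuals. But physiological regression removes a major source, and faster sampling really does average thermal noise and reduce aliasing. We would trust the ranking more than the exact gain.

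We can reasonably choose factor 4 as the most informative setting tested for this task, coil and model, with factor 8 probably losing to noise amplification and reduced signal. Stable signs support the same qualitative network throughout, although tighter posteriors alone do not prove more accurate connection strengths.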